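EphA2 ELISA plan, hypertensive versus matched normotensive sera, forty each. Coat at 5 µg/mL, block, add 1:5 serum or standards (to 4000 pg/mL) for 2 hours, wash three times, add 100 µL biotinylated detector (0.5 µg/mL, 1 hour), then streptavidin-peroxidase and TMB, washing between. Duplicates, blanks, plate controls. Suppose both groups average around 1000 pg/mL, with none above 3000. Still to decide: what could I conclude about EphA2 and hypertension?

The first question is whether the assay could make different groups look alike. Saturation would do that, but the highest sample is below the 4000 pg/mL top standard. If the quoted values are already corrected for the fivefold dilution, the wells average about 200 pg/mL and reach at most 600, leaving still more headroom. The standards just need to bracket those readings.

A high-dose hook could in principle disguise very high concentrations as modest ones. That happens when excess free antigen ties up the detector, chiefly in assays where sample and detector are incubated together. Here, three washes remove unbound EphA2 before the detector goes in, so a very high sample would read at the plateau. Nothing is near it, and a hook is not a credible explanation for the similar means.

Both groups get the same dilution and handling, while duplicates, blanks and plate controls cover pipetting error, background and plate drift. The readings can be taken at face value.

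What remains is precision. Analyse the forty matched pairs, using each person's duplicate mean, and report the difference with its confidence interval. As a rough illustration, a between-person standard deviation of 500 pg/mL would give a 95% interval of about ±220 pg/mL, somewhat narrower if matching removes variation. That would exclude a 50% difference but leave a 10% difference possible. The actual spread will set the limit.

The measurement is of circulating EphA2, so it does not address receptor abundance or signalling in the vessel wall.

The conclusion would be that serum EphA2 is similar in hypertensive and matched normotensive people, at about 1000 pg/mL. There would be no evidence of an association with hypertension in this population, and no support for using average serum levels to distinguish the groups.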